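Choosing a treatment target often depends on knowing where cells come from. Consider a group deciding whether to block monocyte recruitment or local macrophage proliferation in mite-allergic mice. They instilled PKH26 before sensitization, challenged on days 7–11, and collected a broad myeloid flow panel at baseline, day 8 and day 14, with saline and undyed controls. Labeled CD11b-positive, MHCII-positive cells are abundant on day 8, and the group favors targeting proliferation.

That gate can include dendritic cells, which may acquire dye during challenges even when baseline, saline and endpoint samples look clean. Before choosing a target, separate them by CD64 and MerTK in the day 8 allergen files, and compare their labeled counts and fractions with controls. Negative monocytes and granulocytes are no substitute. Then recalculate each macrophage compartment against its own baseline, since interstitial cells can start labeled. Rising numbers with a stable labeled fraction favor proliferation, which Ki67 should corroborate. A falling fraction suggests recruitment or dye dilution.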